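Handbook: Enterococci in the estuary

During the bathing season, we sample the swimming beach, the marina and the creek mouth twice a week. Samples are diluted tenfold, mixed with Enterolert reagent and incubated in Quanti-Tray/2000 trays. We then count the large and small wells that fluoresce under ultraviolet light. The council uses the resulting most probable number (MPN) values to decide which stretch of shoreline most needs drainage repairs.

1. Treat fluorescence as presumptive. Other bacteria can produce it, and they may repeatedly fill one station's trays while neighboring stations read correctly. Clean blanks cannot exclude this.

2. Verify every station's tray before disposal, because verification does not transfer between sites. Under BSL-2 containment, withdraw broth from randomly selected large and small positive wells for Enterococcus-specific PCR.

3. Decide beforehand how many to test, since a few give little assurance. With n tested and all confirmed, the one-sided 95% lower limit on the true fraction is 0.05^(1/n), only 55% for five.

4. Report the MPN with n if none fails. Otherwise, test all positives and recalculate from verified wells of each size, or record "unquantifiable." Proportional discounts are invalid because MPN is nonlinear.

5. Subculture failed wells, retest the colonies and identify recurring organisms by 16S sequencing. Check spare water by membrane filtration and qPCR for independent evidence.

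6. Rank repairs using verified values, resampling where trays are gone. False wells do not establish that water is clean.

No general error rate applies to these stations, so let each one's verification record show how often it is affected.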